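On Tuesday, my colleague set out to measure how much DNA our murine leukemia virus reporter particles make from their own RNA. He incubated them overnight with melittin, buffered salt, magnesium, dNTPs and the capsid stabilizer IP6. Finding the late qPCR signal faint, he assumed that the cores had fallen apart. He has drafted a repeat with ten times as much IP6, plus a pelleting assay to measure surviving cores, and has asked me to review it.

Add neutralized ATP to a final concentration of 6.7 mM, and hold IP6 at 40–80 µM. Melittin-treated particles of this virus need millimolar ribonucleotide as well as dNTPs to copy their RNA efficiently. CTP at the same concentration is an alternative.

The proposed pelleting assay would mislead him, since surplus IP6, like GTP or UTP, preserves cores while leaving synthesis poor. He should score DNA yield instead. Because the requirement may vary with the buffer, he should run a tube lacking ATP alongside.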